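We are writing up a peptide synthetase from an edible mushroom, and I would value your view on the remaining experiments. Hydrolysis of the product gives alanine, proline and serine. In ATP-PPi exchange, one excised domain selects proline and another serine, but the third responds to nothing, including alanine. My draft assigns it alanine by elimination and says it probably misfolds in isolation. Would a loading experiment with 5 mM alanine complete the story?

I would change two things: screen the third domain by hydroxylamine trapping, and use far less alanine for loading.

Your data do not yet show misfolding. A properly folded domain can be invisible to exchange if it makes the adenylate but does not appreciably reverse the reaction. Trapping bypasses that requirement by converting the adenylate to a hydroxamate. How widespread such domains are remains unsettled, so test yours directly.

**Repeat the complete panel.** Elimination is weak evidence, since one domain can provide several residues. For each amino acid, prepare 300 µL at 5 mM with 10 µM protein, 150 mM hydroxylamine, 10 mM ATP, 15 mM MgCl₂ and 75 mM Tris. Bring all components to pH 8 and allow 16 hours at 30 °C. Run each substrate without protein too, and protein without substrate.

**Develop the colour.** Mix in 300 µL of 3.3% trichloroacetic acid and 10% ferric chloride hexahydrate in 0.7 M HCl. Clear by centrifugation and take readings at 540 nm. This readout is unsuitable for substrates that are already hydroxamates, which need mass spectrometry here.

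**Rank the candidates.** Remove each protein-free background and express results as 100 × net signal / highest net signal. Alanine earns a provisional assignment if it leads and plainly exceeds the substrate-free reaction. Use initial rates against any close rival.

**Load sparingly.** Incubate the domain joined to its native phosphopantetheinylated thiolation domain with magnesium and about two equivalents each of amino acid and ATP. Each residue raises intact mass by its free amino acid mass minus 18.01 Da, or about 71 Da for alanine. At 5 mM, some domains attach several residues, so that single-residue peak could be missing.

Finally, reconcile the result with your hydrolysate. Raise misfolding only if both screens fail, and list poor boundaries and an untested substrate beside it.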